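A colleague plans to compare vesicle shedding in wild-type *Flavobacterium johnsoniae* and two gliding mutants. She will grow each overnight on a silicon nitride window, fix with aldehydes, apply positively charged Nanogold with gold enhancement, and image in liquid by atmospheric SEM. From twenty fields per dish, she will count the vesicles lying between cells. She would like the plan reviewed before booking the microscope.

In such images, enhanced gold shows cells and filaments clearly but leaves released vesicles indistinct, even around heavy shedders. Her pictures could look excellent and still give untrustworthy counts.

She should follow enhancement with the whole modified NCMIR counterstain, which makes vesicles countable. The work needs a fume hood and double-distilled water rinses between treatments, and runs at room temperature except where noted.

1. Wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
2. Apply 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes.
3. Give filtered 1% thiocarbohydrazide 20 minutes, then 2% aqueous osmium tetroxide 30 minutes.
4. Leave in 2% uranyl acetate overnight at 4 °C.
5. Apply 0.4% lead citrate for 2 minutes, and image in glucose solution.

Before believing any low count, she should compare a known heavy shedder with and without counterstain, and stain a medium-only blank for precipitates. Counts should be given per cell and per area, and describe only material near the window. I recommend booking a day later and counterstaining all three strains.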